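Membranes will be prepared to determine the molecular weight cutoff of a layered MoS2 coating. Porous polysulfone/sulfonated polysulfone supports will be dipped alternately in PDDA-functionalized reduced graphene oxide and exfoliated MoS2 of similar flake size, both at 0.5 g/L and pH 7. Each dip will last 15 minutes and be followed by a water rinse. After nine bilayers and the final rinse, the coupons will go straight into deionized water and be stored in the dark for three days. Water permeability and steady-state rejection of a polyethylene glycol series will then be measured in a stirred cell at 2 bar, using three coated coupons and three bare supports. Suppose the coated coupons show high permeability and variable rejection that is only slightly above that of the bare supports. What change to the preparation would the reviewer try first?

Rejection barely above that of the support, together with high permeability, tells me that most of the water is bypassing any narrow channels between the sheets. A cutoff calculated from these coupons would mainly describe the leaks. Concentration polarization can lower apparent rejection, but stirring limits it, and steady-state readings remove most of the effect of polyethylene glycol adsorbing to fresh surfaces.

Did enough material deposit? The sulfonated support and exfoliated MoS2 are negatively charged at pH 7, while PDDA stays positive, so the alternation should work. Fifteen minutes at 0.5 g/L is a reasonable exposure, and nine bilayers of similarly sized flakes should overlap considerably. Incomplete coverage remains possible, but the recipe gives me no particular reason to expect it. MoS2 can also oxidize and dissolve in aerated water, although three days in the dark seems unlikely to remove most of a coating.

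What the film never gets is a chance to consolidate. It goes from dip to rinse to storage without losing its water. Flakes caught by electrostatic attraction stick where they land, often tilted or wrinkled, with hydrated polymer and pockets of water between them. Drying supplies capillary forces that flatten such sheets and bring them close enough for short-range attraction to hold them together. Without that step, storage in deionized water, where like charges are poorly screened, favours a loose, swollen stack. Wide, irregular passages would give high flow, weak sieving and variation between coupons, as supposed here. More bilayers might simply make that open structure thicker.

Drying has its own risks, since it can crack the film, close MoS2 channels too tightly or shrink the support's pores. The last would raise rejection and be mistaken for a better coating, so the bare supports must receive the same treatment. I am moderately confident that packing is the main problem. My first change would be to dry the coupons gently at room temperature after the final rinse, then rewet, store and test them as before.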